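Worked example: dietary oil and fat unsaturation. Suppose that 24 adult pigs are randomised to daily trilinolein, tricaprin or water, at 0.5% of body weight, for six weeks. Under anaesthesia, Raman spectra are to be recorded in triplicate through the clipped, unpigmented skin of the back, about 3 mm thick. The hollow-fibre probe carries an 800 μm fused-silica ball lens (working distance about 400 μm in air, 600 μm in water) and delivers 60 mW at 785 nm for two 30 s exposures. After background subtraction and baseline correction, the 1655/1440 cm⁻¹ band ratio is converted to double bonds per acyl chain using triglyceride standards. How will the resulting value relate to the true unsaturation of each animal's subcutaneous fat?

The first thing to establish is which tissue supplies the signal. The ball lens focuses roughly 0.4–0.6 mm beyond its surface, whereas the fat begins about 3 mm down. Some 785 nm light will scatter that far, but very little of the resulting Raman light will return into a probe that collects from around its own focus. The spectra will therefore come mainly from epidermis and collagen-rich dermis.

This is easy to miss because protein has bands in almost the same places as fat. Amide I overlaps the C=C stretch at 1655 cm⁻¹, and protein CH bending overlaps the 1440 cm⁻¹ band. Baseline correction removes neither, so the triglyceride calibration will turn a largely protein ratio into a plausible, repeatable number. Diet could alter the fat substantially while barely moving that number. Reaching the fat would require an incision, a validated spatially offset probe, or a biopsy for gas chromatography.

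The value will mostly describe the skin and will not reliably track the unsaturation of the subcutaneous fat.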